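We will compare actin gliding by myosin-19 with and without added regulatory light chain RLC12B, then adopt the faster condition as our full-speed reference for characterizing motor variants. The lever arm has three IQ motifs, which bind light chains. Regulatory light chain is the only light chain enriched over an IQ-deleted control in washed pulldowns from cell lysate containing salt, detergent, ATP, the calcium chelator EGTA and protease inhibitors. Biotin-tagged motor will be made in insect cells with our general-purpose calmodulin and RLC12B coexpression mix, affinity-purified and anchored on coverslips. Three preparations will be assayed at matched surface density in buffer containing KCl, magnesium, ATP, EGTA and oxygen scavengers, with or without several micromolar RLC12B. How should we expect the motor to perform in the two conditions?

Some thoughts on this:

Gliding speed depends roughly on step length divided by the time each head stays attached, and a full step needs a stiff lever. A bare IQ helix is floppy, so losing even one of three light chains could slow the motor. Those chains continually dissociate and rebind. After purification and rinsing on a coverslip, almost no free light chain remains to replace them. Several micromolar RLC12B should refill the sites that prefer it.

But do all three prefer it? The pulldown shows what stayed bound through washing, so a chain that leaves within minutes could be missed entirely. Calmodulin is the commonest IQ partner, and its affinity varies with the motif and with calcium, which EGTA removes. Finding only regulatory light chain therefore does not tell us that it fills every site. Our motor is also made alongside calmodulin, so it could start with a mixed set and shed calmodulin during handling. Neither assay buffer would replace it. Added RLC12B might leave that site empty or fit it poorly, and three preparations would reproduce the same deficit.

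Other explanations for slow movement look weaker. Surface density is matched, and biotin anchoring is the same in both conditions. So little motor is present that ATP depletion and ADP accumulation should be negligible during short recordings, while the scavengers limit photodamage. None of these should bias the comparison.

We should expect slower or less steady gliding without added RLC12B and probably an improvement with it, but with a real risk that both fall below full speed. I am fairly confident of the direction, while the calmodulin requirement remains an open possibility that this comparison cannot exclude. How, then, should we supply calmodulin? If RLC12B can fit a calmodulin site poorly, several micromolar of it could also keep the proper partner out. Its survival through the pulldown washes suggests that it leaves its own site slowly, so coexpression may already provide enough, and adding more should gain us little. A mixture could beat both original conditions and still be submaximal. We need to see calmodulin by itself.

These facts cannot settle which chain each site prefers. Measurements on myosin-19, though still few, are what suggest that free calmodulin restores speed even in EGTA, and that surplus regulatory chain takes away part of that gain, probably through competition.

I therefore expect both planned conditions to run well below full speed, with fair confidence. Let us keep free calmodulin present during purification, then titrate it from 0 to 10 µM in the gliding buffer, with and without added RLC12B. The highest plateau, most likely with calmodulin as the only supplement, becomes our reference for the variants.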